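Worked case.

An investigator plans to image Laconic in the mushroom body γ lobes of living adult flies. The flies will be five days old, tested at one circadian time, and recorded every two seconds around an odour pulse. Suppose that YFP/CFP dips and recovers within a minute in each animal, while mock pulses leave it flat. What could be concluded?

Keeping specimens alive can be needless labour, because a readable trace often outlasts preservation. Spiders kept for years in 95% ethanol can still yield RNA sequences, probably because dehydration slows decay. Likewise, brains dissected in PBS and fixed for 30 to 45 minutes in ice-cold 4% paraformaldehyde retain resting genotype differences in Laconic signal, such as the higher γ-lobe ratio after Ldh knockdown.

That shortcut requires the answer to lie in a single preserved state. This investigator is following each animal every two seconds, and a fixed brain supplies only one moment.

Live imaging is therefore correct, and the recordings can be read as usual. Express each trace relative to its baseline, and treat each fly as one replicate. Because lactate binding lowers YFP/CFP, the dip would indicate a transient, odour-evoked rise in lactate.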